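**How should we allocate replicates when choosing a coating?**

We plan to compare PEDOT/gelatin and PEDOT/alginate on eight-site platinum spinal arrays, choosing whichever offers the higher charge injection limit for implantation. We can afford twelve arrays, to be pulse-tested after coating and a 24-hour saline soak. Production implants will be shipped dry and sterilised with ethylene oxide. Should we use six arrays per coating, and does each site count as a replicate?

**Best answer**

Before counting, notice that you would rank the candidates in one condition and use the winner in another. A finishing treatment can change different materials by different amounts, and replication beforehand only makes you more certain of a ranking that might not survive it.

Your finishing treatment is drying plus ethylene oxide. In the conductive hydrogel PEDOT/PVA-taurine, that combination lowers the injection limit, although charge storage capacity can at first suggest that nothing has happened. Support for this is limited, and the proposed reaction with linker amines remains unconfirmed, so I can only suspect a loss in your gels. If there is one, you would overrate the implants and might pick the poorer coating.

Spend the twelve on paired measurements. For each coating, I'd put four arrays through drying, sterilisation, aeration and full rehydration, and only dry and rehydrate the other two, for a rough indication of which step matters. Pulse-test all of them before and after, at one fixed phase width, to −0.6 V against Ag/AgCl with access voltage subtracted. Average the eight sites, since the array is your replicate, and calculate each array's after-to-before ratio. Those ratios should reveal any large loss, though a close contest will need more arrays. Choose the coating, and set its pre-implant baseline, from the limits measured after sterilisation.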